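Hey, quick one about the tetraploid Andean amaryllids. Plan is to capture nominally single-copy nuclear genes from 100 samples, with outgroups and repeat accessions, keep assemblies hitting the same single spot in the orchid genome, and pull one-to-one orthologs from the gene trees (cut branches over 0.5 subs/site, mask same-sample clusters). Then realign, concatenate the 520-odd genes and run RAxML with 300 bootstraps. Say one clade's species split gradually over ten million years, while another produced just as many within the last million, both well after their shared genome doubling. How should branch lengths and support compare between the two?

RAxML's branch lengths are substitutions per site, so at similar rates they track elapsed time, while bootstrap support reflects how consistently sites favour a split. A long gap between speciations lets shared changes accumulate and ancestral variants sort out. A short gap leaves few changes and many genes that disagree with the species history.

With tetraploids, I did wonder about the pruning mixing up duplicates. Both copies would hit the same orchid position, and a 0.5 cutoff is too loose to separate them. But the doubling came well before either clade, so the copies should fall in separate parts of a gene tree. Masking won't merge them, and the one-to-one filter rejects trees in which samples still appear twice. That costs both clades the same loci. Some mismatches can slip through where samples each yield a different single copy, stretching tips or disturbing an already weak node. To erase a tenfold difference in timescale, though, they would have to be widespread among the 520 surviving genes, and nothing here suggests that.

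So expect the gradual clade to have longer internal and terminal branches, with most nodes at or near 100% support. The recent one should look like a tight cluster, probably on a well-supported stem, with internal branches very roughly a tenth as long and lower, patchier support. With ten species each, for example, you're comparing gaps of around a million years with gaps of around 100,000. Ancestral variation will make the young tips somewhat longer than their age alone suggests.

With that much concatenated sequence, some young nodes will still score highly even though individual genes disagree. Overall, you should get a clear branching order for the older clade, and a clearly recognisable young clade whose internal order is much less certain.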